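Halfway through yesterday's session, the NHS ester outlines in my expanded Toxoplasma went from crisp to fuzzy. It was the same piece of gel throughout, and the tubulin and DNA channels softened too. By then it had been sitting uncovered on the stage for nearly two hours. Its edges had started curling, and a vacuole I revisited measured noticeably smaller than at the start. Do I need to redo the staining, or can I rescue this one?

You can very likely rescue it without restaining. Curling edges, a smaller vacuole and softening in every channel point to the gel drying out. As it loses water it shrinks, drifts and lifts away from the glass, but the labels stay in place.

Put it in plenty of deionised water in the dark, for two or three changes of 20 to 30 minutes, until its diameter stops increasing. If it has stuck to the coverslip, flood it and let it loosen before lifting. Then wick off the surface water and mount it cell side down on fresh poly-lysine coated glass. Keep the chamber covered, with damp tissue inside, and add a drop or two of water on top once the gel has gripped. Too much will float it.

Remeasure that vacuole if you can find it, or compare the gel's width with an earlier measurement. If the size is back but the image is still soft, check that the gel lies flat with the cells facing the objective, and renew the immersion medium. The DNA stain may need topping up after the washes. Only switch to another piece if this one remains cracked or warped.

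Leave yesterday's later images out of any size measurements, since their expansion factor was changing. Next time, mount one small piece at a time and keep the rest in water.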